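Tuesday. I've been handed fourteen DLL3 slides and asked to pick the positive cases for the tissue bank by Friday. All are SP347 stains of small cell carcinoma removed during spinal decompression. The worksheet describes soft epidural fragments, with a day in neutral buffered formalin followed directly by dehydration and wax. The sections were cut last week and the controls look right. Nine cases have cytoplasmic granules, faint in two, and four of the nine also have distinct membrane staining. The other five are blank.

Slides from spinal surgery often come from bony tissue that was softened in acid before cutting. A day or two in formic/hydrochloric acid can fade true DLL3 staining and give negative cells false membrane staining, so after that treatment I would hold membranous-only cases as indeterminate. But these fragments went from formalin directly to dehydration, with no decalcification. Membrane staining alongside granules is ordinary in such tissue, and faint granules still count. I'll score them as usual, release the nine positives, and record the other five as negative.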